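In some primary human glioblastoma lines grown on glass coated with 0.2 mg/mL fluorescent gelatin, cells treated with siRNA against the kinase Pyk2 pull, fold and tear the coating. The usual degradation assay counts all area below a brightness threshold as digested, so it would score dark gaps left by tearing as digestion. This could hide an inhibition, although the size of the bias isn't established.

The likely explanation is that cells short of Pyk2 pull harder or fail to let go of the gelatin. An off-target siRNA effect is also possible.

Tearing occurs in unstimulated cells and with the cytokine IL-6, where damage can make a comparison uninterpretable. It can look milder in microglia-conditioned medium, where Pyk2 siRNA still lowers measured degradation roughly tenfold or more. Knocking down the related kinase FAK does not appear to cause tearing. Whether it extends to Pyk2 inhibitors or knockout, other adhesion or contractility treatments, other cells or other thin coatings isn't established, so check those too.

Before thresholding, view raw gelatin images alongside phalloidin-stained actin in every condition, and inspect a cell-free coverslip. Digestion typically leaves dark spots without bright borders. Suspect tearing where a sharp-edged gap adjoins bright, bunched gelatin.

1. If no condition shows folds or tears, threshold as usual.
2. If the cell-free coverslip is torn, remake the coating.
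3. If tears appear only with cells, score a few fields per condition with and without masking them. Blind to treatment, outline tears and folds and exclude them. Use one threshold, and divide degraded area by the number of nuclei in the same regions. Masking isn't a validated correction and may remove the most affected cells, so record torn area and the fraction of cells excluded.

If both scores support the same conclusion, keep the usual score and note the tears. If they disagree, report both and repeat with a broad metalloprotease inhibitor such as GM6001. Provided it suppresses digestion in control cells, gaps that persist point to mechanical damage and should be excluded. Gaps that vanish could be either digestion or tears in protease-weakened gelatin.

If tearing dominates or gaps remain ambiguous, first try a shorter incubation or a more strongly crosslinked coating across all conditions. Inspect again and confirm that stimulated control cells still digest it.

If you still cannot separate tears from digestion, report that condition as unquantifiable and draw no conclusion about degradation from it.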